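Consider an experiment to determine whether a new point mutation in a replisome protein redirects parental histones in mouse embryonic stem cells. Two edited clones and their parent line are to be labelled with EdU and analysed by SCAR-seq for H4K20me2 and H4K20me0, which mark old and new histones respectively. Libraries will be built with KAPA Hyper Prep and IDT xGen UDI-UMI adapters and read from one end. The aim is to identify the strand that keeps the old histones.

The conventional partition score, (F − R)/(F + R), compares forward and reverse mapped-read signals and assumes that reads match nascent DNA. Libraries made and sequenced in this way appear to report its complement instead. The score would then have the correct size but point to the wrong sister chromatid.

Nothing in the design above would reveal the error. The clones would agree, the parent line would remain symmetric, and the two marks would still oppose each other.

Orientation must therefore come from an established bias. Include H4K20me2 from MCM2-2A mouse embryonic stem cells, in which this mark strongly favours the leading strand. Use the same preparation and pipeline, and inspect the uncorrected profile. A trough left of initiation zones and a peak to their right confirm the conventional score.

Where peak and trough are exchanged, the first remedy to try is multiplication by −1. Restrict it to the control and identically handled samples, and apply it at one stage only, as a second application restores the error. Label the clones' strands after the final control plot displays its known leading bias.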